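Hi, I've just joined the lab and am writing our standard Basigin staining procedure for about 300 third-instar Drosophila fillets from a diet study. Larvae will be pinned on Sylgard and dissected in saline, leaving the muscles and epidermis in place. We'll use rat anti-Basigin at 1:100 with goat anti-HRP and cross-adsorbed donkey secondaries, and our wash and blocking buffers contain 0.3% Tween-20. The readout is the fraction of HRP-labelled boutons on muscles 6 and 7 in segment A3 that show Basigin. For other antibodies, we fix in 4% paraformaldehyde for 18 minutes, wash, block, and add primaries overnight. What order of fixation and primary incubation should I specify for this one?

With 300 fillets, we should check what each step does besides its intended job. Paraformaldehyde preserves the junction but also modifies proteins, so it could mask an epitope. Eighteen minutes is a modest fixation, though, and nothing here suggests that this antibody is unusually sensitive. Applying it to living fillets would bring its own effects, since bivalent antibodies can cluster surface proteins and drive their uptake while the tissue sits in saline. We aren't trying to isolate the surface pool, so we have no reason to accept that.

Tween-20 reduces sticking and also permeabilizes, though less strongly than Triton. Could that leave boutons falsely negative? Muscles 6 and 7 face the bath in an open fillet, Basigin is a membrane protein at the junction, and an overnight incubation gives antibody time to enter the surrounding folds. The epidermis and Sylgard lie underneath, so neither obstructs access.

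Anti-HRP outlines neurons by binding a sugar on many glycoproteins, so competition with anti-Basigin is conceivable. However, much of the junctional Basigin is on the muscle side, which lacks that sugar, making the loss of whole positive boutons unlikely. That muscle contribution would matter for a claim about presynaptic expression, but we are only scoring Basigin at boutons.

The secondaries are cross-adsorbed, which deals with recognition of the wrong primary. That leaves the blocking protein, which isn't specified. Goat serum carries IgG that the anti-goat secondary would bind, so the written procedure should name donkey serum.

Specify fixation first, as for our other antibodies: dissect in saline, fix in 4% paraformaldehyde for 18 minutes, wash, block with normal donkey serum, then incubate overnight at 4°C with rat anti-Basigin at 1:100 and goat anti-HRP. Wash and add the secondaries as usual. We can be fairly confident that this standard order will work.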